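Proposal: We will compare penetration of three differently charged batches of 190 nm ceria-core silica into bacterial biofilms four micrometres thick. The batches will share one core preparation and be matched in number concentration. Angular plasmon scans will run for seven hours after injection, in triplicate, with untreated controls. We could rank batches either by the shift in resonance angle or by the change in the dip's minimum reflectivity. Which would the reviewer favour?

Review: One might fear that some batches will simply be more visible than others, but matching cores, size and concentration removes that difficulty.

The choice turns on the fact that the specimen can change while it is taking something up. A reading that balances material gained against material lost can go down during real uptake, and stopping early may capture only the loss.

The plasmon probes the lowest 300–400 nm of the film. Particles add to the refractive index there, whereas a more open matrix lowers it. Probably for that reason, the angle can drop for roughly eight hours with cationic, anionic and near-neutral particles alike, and penetrating ones lift it above baseline only later. At seven hours, you could wrongly declare all three batches ineffective.

Take the second option. Minimum reflectivity is the better early indicator of penetration, because scattering or absorption close to the gold makes the dip shallower even as it moves to lower angles. Waveguide tracking is no safeguard, as that feature can be weak at this thickness and disappear mid-run.

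Inject when both angle and reflectivity are steady. Fit each dip locally, with no normalisation that would erase its depth, and subtract the injection value and then the control's change. Order the batches by how far and how fast reflectivity climbs, counting only sustained rises beyond replicate scatter. Since restructuring can also produce a rise, confirm the leading batch's depth by confocal imaging.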